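One loose carotene per photosystem can alter a spectrum about as much as changing a built-in chlorophyll. Such pigment survives repeated purification, so apparent effects of a mutation are trusted only if they persist through another gradient.

Tension-probe images of a cell's underside show a misleadingly high rim, probably because the optical section takes in unattached membrane curving upward. Analysts therefore measure beyond it. Both readings seem to include material from just outside the intended object.

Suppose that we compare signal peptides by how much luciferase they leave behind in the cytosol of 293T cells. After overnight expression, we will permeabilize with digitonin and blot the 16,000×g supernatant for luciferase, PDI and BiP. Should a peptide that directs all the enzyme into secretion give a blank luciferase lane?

Not necessarily, because a fraction that includes a compartment's neighbours overstates its contents. Correctly targeted luciferase in transport vesicles is our loose pigment or extra membrane, and could make an excellent peptide look leaky.

That supernatant retains vesicles even when PDI and BiP are absent, so it sets only an upper bound on extracted free enzyme. For each construct:

1. Respin at 100,000×g for 30 minutes at 4°C.
2. Check that the vesicle marker ERGIC-53 has left the supernatant.
3. Test both supernatants with trypsin, with and without Triton X-100, and count as free only cleared enzyme that is digested without detergent.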